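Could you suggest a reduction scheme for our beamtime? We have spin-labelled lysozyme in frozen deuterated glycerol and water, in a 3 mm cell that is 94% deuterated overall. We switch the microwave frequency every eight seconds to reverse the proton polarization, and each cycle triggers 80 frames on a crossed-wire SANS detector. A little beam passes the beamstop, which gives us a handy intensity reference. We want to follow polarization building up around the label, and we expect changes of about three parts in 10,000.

Most people would divide each frame by that spot and subtract the cycle mean, but this removes only static background and can add a false signal. A multiwire detector can have its own frame-locked modulation, roughly 7 × 10⁻⁴ per pixel, with a phase that shifts between rows. In a spot it mimics changing transmission, and it spreads along the wires into low Q, where it could cancel your signal.

Here is my plan.

1. Minimize the leak, and do not normalize by it. For your cell, ΔT/T ≈ 0.1ΔP, so a bulk polarization change of 10⁻⁴ by NMR would explain only 10⁻⁵.
2. Above all, measure matched solvent with identical microwave cycling, trigger, frames, geometry and beamstop, to comparable statistics.
3. On a common scale, subtract each run's own cycle mean to obtain Z(Q,k) for frame k.
4. Fit the build-up to Z(sample) − Z(blank).

This assumes that the detector behaves identically in both runs. The size varies between instruments, so let your blank tell you yours, and omit the subtraction only if its modulation is demonstrably negligible.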